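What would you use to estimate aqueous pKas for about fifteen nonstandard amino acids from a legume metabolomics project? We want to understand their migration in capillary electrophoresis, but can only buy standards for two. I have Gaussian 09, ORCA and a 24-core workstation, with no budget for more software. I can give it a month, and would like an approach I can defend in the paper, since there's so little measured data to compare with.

I would use DFT with SMD water, calibrated against measured amino acid pKas, because calibration removes much of the systematic error and gives you a defensible uncertainty.

1. In week one, choose 20 to 25 reference compounds covering your functional groups. Search conformers for every plausible protonation state, including zwitterions, using the free CREST and xtb programs with ALPB water.
2. Allow two weeks to optimize the best five to ten conformers per state in Gaussian at M06-2X/6-31+G(d,p), with SMD, frequencies and Int=UltraFine. Run six four-core jobs at once, and check that no protons have moved.
3. Regress experimental pKas against ensemble deprotonation free energies, separately for each group type, and report leave-one-out errors. Expect roughly 0.5 to 1 unit.
4. Keep your two standards out of the fit, and test it by measuring their mobilities across pH with a neutral marker.

For groups lacking references, avoid uncalibrated SMD. Run single points with `M062X/6-311++G(d,p) SCRF=(DPCM,Solvent=Water,G03Defaults,Read)` and `Radii=UAKS Alpha=1.2 Surface=SES ICOMP=4` in the PCM section. D-PCM needs that last keyword to compensate for charge escaping the cavity. Compute water and hydronium identically, then use pKa = ΔG/1.364 - 1.74 for proton transfer to water (kcal/mol, 298 K). Check known amino acids first, as side chains can still miss by three units or more.

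Convert the pKas to net charge at your buffer pH, then compare effective mobility with charge divided by mass to the two-thirds power. In the usual acidic CE-MS buffers, carboxyl pKas dominate and a few tenths can reverse migration order, so treat close pairs as unresolved.

The free MolGpKa predictor is a useful cross-check or fallback. If you can track the peaks in your extracts across six to eight buffer pH values, fit experimental pKas directly, which needs no pure standards and would be stronger evidence.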